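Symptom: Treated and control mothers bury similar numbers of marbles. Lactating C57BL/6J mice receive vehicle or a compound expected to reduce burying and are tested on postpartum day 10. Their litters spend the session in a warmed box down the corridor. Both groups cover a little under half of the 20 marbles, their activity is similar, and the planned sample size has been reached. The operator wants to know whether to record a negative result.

Record that no reduction was detected. Matching counts are uninformative when mothers are tested alongside their pups, because controls then cover only about one marble and a drug has nothing to lower. Here the litters were elsewhere and controls buried plenty, so a decrease had room to appear. The procedure needs no repair. Run the planned comparison and give the difference between means with its confidence interval, which shows how large a reduction remains plausible. Limit the conclusion to this regimen and to burying during pup separation.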